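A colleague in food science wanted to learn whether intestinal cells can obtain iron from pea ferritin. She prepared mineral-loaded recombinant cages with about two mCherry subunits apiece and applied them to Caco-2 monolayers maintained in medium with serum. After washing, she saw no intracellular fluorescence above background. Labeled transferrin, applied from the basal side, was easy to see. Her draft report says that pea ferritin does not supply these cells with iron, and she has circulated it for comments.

The conclusion should be withheld, because the images track protein and the claim concerns iron. A cage with two tags and, for example, 2,000 iron atoms brings in a thousand atoms per fluorophore. Labeled transferrin brings in at most two. Seeing transferrin therefore says little about whether an equal delivery by ferritin would show. The fusion might also hinder binding. Neither possibility is established, and anti-mCherry staining would address only weak signal.

The most important change is to give untagged ferritin to cells that are short of iron and see whether they recover.

First, measure the preparation's iron and protein content, and divide tags per cage by atoms per cage to document the imaging limitation.

Second, deplete the monolayers with a mild chelator treatment, then wash thoroughly. Verify that transferrin receptor mRNA has risen, the barrier is intact, and labeled transferrin still enters. Starved cells with damaged trafficking could give another false negative.

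Third, use serum-free, transferrin-free medium on both sides. Apply loaded ferritin, empty ferritin, denatured loaded ferritin, ferric ammonium citrate, or buffer, matching iron or protein as appropriate. Confirm denaturation, since ferritin tolerates considerable heat. Reserve separate wells for basal iron-loaded transferrin as a positive control.

Fourth, incubate ferritin in medium without cells, remove the protein by ultrafiltration, and test the liquid. Caco-2 cells absorb free iron, so escaped iron must be accounted for.

Fifth, quantify receptor mRNA after roughly one and two days, letting the controls determine the final timing. Include viable cells with impaired endocytosis to see whether recovery depends on vesicle traffic.

She can implicate ferritin if intact loaded protein lowers the transcript and neither empty cages nor released iron explains the effect. The approach needs validation in these monolayers, and it would not establish that whole cages enter a healthy intestine. For now, the report should call the imaging inconclusive.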